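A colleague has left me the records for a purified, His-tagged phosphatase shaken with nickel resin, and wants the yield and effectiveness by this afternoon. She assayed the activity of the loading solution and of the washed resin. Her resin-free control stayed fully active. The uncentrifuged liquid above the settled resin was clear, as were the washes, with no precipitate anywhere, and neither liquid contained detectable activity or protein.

Can I count the vanished activity as bound? That goes wrong when shaking with a carrier inactivates enzyme that remains dissolved, so that unbound protein is credited to the solid. Here, however, no protein remained in the liquid and none precipitated. There is no pool of inactive, unbound phosphatase to miscount.

The ordinary calculation holds. Yield is activity removed from solution divided by activity offered, which is essentially 100%. For effectiveness, I will divide the washed resin's activity by the activity removed, and then send her both figures.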